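How often does "no effect" really mean "no contact"? I've been reading about sugar analysis of cellulose, where the standard hour in sulfuric acid leaves some coarse powders incompletely dissolved. The acid probably seeps too slowly into the dense particles, so glucose is underreported. Milling and a four-hour swell recover more.

Then there is hepatitis E virus. A mutant expected to be bare still emerges from certain cells in a membrane coat, which keeps antibodies off its capsid. Perfectly good sera seem inactive unless the coat is removed with detergent. Each assay ends up reporting accessibility along with the thing it was meant to measure.

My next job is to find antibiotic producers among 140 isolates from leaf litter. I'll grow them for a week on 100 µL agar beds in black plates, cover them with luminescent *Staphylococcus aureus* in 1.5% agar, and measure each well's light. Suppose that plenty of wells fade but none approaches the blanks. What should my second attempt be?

I too am counting on a substance to penetrate something. If it gets only partway, the untouched remainder will make it look feeble. For acid or antibody I can read antibiotic, and for particle or coat, the overlay. Cells over the colony may die while a band against the wall keeps shining, probably because hydrophobic molecules travel poorly in the gel. Just 1% of the original light is still ten to a thousand times background, so I could write off a useful collection.

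There is no need for an equivalent of milling, since I can omit the overlay. I'll deliver the reporter in nutrient broth, 100 µL per well at 5 × 10^5 CFU/mL, and accept roughly tenfold less light. I'll include known nonproducers and a hydrophobic-antibiotic producer, and read after one and two days at 30°C. Fading alone could be competition, so a hit must still reach background, no more than four blank standard deviations above the blank mean.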